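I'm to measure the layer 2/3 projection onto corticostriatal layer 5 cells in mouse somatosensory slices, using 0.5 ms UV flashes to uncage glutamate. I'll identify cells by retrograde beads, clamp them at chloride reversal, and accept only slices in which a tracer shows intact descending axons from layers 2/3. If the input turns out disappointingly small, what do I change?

A bad cutting angle is the obvious suspect, but the tracer criterion should already exclude that.

I'm more concerned that the stimulus can't separate the cells I want from their inhibitors. Activating both lets the faster group suppress the slower, so a substantial pathway can look feeble.

Parvalbumin (PV) interneurons beat pyramidal cells to threshold after uncaging, and probably stop some from firing at all. Clamping downstream can't bring those spikes back. I'd underrate this projection, and couldn't correct it from another layer because the loss varies.

I'll try short PV silencing next, and skip GABA-A blockers with their epileptiform activity. That means PV-Cre mice given Cre-dependent halorhodopsin virus 2–4 weeks before slicing. I'll deliver 593 nm light from 7 ms before each flash through 60 ms after, setting the intensity to eliminate evoked PV spikes. Paired maps with and without light should show how much was hidden. I'll also check that the EPSC rate returns to baseline within about 10 ms, since a prolonged rise would suggest polysynaptic recruitment.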